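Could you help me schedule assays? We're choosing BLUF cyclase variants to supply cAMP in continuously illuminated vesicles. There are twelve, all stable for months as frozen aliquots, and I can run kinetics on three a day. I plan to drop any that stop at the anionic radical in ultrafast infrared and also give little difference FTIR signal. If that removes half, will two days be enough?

Deterioration in the queue needn't concern you, given how well the aliquots keep. I'd question the shortlist, which uses a flash response and a light-induced change to predict a steady level. An inefficient switch can end up largely on if it is driven constantly and resets slowly, and one that starts partly on has less change to show.

Your ultrafast experiment may suffer from the first problem and your FTIR from the second, so you could discard a good cAMP source. The explanation is tentative, but variants failing both tests can approach wild-type kcat/KM in continuous light.

Book four days for all twelve, plus time for wild type and repeats. Run an ATP series on each under the vesicle illumination, with dark rates alongside. Beforehand, take visible spectra with the lamp off and on. Even a small flavin red shift seems to track activity, on limited evidence, so put those variants first, but keep the unshifted ones on the schedule.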